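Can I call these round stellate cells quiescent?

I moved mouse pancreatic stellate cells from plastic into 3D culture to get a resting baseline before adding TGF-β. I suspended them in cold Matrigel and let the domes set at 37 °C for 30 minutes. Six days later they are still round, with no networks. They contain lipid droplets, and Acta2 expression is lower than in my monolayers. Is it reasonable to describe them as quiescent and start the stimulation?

Yes, that is a reasonable reading, and you can start.

Roundness becomes misleading when stellate cells have been embedded by photocrosslinking, as in GelMA cured with LAP and 405 nm light. That combination can kill them even at low doses, most likely by generating radicals, so apparently resting cells may be dying. There you would give them 5 mM N-acetylcysteine for two hours and wash it away before embedding.

Your domes, however, set by warming. Matrigel proteins assemble without a radical reaction, so that source of injury is absent and you have no reason to add the pretreatment. Stellate cells commonly return toward a resting state in basement membrane matrix, and both the lipid droplets and the lower Acta2 fit that interpretation.

Assign matched domes to TGF-β or vehicle, keep serum the same in both groups, and include your routine viability check. Then look for rising Acta2 and Col1a1 expression and loss of droplets. I would write "quiescent-like" in the paper, because cells previously grown on plastic may not revert completely.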